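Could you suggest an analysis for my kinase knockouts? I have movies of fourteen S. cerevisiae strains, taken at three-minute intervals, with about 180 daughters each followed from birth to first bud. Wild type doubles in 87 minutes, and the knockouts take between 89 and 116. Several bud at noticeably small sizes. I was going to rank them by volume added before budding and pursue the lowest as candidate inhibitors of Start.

Your doubling times run from 87 to 116 minutes, and that spread alone could produce your ranking. Daughters of equal birth size spend nearly the same time in G1 across these growth rates. Since log volume gain equals specific growth rate times duration, your slowest knockout would fall 25% short with perfectly normal timing. Rank on G1 minutes instead.

Retain daughters born 100 minutes or more before the last frame. For each knockout, find where its central 80% of birth volumes overlaps wild type's, and cut that interval into ten equally wide bins. Average the binwise differences in median duration, knockout minus wild type. Combine per-bin rank-sum P values by Fisher's method, initially requiring P < 0.001, and let identically scored wild-type replicates set your minimum effect.

Your inhibitor candidates will have negative scores, often around ten minutes, together with reduced gain. Confirm them with 300 daughters.

I am assuming that knockouts slow cells much as poor nutrients do. As a control, verify that wild type keeps one duration-versus-birth-size curve on carbon sources covering your range.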